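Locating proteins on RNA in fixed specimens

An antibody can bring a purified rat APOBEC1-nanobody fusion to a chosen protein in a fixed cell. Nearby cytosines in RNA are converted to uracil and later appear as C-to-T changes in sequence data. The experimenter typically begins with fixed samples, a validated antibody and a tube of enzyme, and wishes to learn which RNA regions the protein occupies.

Targeting and editing need different conditions. Bind the fusion and wash in ice-cold phosphate-buffered saline, which reversibly suppresses activity. Then rinse twice in cold buffer containing about 20 mM NaCl, and incubate in it overnight at 37 °C. Keeping physiological saline throughout is likely to fail, since either 75 mM NaCl or a temperature of 25 °C can make editing undetectable by Sanger sequencing. Even favorable conditions convert only about a quarter of molecules at a good site. Experience differs between laboratories, so verify these limits by varying salt and temperature with a test RNA.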